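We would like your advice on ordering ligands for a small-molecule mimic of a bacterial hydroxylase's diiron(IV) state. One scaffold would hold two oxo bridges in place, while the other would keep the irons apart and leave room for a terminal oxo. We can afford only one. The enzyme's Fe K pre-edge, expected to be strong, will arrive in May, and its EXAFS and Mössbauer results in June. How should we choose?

Hold the order until June, and use the wait to calculate asymmetric closed cores alongside symmetric closed and open ones. A strong peak in May would make the wider scaffold tempting, but a closed core with uneven bridges and terminal hydroxide can give comparable intensity. That is known from methane monooxygenase calculations, so check its size in your hydroxylase.

Build the candidates within the protein, changing bridges and terminal protonation, and include the closed hydroxide form. Put their pre-edge areas on one scale using known complexes, with an error allowance of no less than 10%. Keep every candidate that matches.

When the remaining results arrive, compare each Fe–Fe distance with EXAFS, accepting that models may be about 0.2 Å out. Generate Mössbauer spectra from both predicted isomer shifts and the measured splitting, and check line positions as well as widths.

Order the wider scaffold if an open model fits best overall, as high intensity, a long distance and similar irons would suggest. If a closed model fits best, order a scaffold that accommodates its bridges and terminal ligands.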